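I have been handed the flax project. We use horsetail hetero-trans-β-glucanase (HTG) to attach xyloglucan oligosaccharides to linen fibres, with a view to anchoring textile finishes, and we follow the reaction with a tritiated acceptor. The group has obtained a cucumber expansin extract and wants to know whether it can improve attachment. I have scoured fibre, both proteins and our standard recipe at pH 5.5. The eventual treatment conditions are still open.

Ordinarily I would run the standard recipe with and without extract, but that could make me discard a useful protein. Our recipe sits at HTG's optimum, where help from an expansin can be too small to detect. The bacterial expansin EXLX1 adds little there, although it helps moderately at pH 6–6.8 and most around 4.5. That knowledge is thin and may not transfer to cucumber, so simply moving to 4.5 would be another guess.

I will therefore compare extract against matched buffer at 4.5, 5.5, 6.0 and 6.8, with three tubes per condition. First I need to put an electrode into larger mock mixtures, since the extract brings its own buffer. I also need a pilot running to 24 hours to find a period when all four reactions are linear.

After alkali washing and subtracting inactivated-enzyme blanks, I will tabulate the fold change and absolute gain separately for each pH. Wherever a gain appears, I will follow up with a dose series, extract alone, excess albumin and soluble xyloglucan in place of linen.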